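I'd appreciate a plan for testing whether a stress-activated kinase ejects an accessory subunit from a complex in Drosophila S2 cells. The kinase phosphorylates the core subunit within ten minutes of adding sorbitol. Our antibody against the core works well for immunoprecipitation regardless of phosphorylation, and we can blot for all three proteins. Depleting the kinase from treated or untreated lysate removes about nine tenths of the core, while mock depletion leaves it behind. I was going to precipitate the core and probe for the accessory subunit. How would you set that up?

Go ahead with the core antibody. The thing I check before recommending a subunit as bait is how much of the complex the kinase occupies. The overall loss of partner is about the occupied fraction times the proportion of those complexes that lose it. When occupancy is tiny, a strong effect becomes invisible, and you have to isolate the kinase to see it. Your depletion puts occupancy near 90% in both conditions. Ejection from half of those complexes would lower your signal by about 45%, so changing bait would gain you very little.

1. Split a culture into untreated, sorbitol, inhibitor alone, and sorbitol plus inhibitor groups, assuming a suitable kinase inhibitor exists. Harvest at ten minutes.
2. Lyse on ice in the buffer used for your depletion, with protease and phosphatase inhibitors. Equalize protein concentrations.
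3. Reserve some of each lysate. Use it to verify that the kinase was activated and that neither subunit changed in abundance.
4. Add core antibody to equal portions, with matched IgG in parallel. Collect on beads and give every tube the same washes.
5. Elute and blot for the core and accessory subunits. Include a dilution series so that you know the bands are in the linear range.
6. Subtract background, divide accessory signal by core signal, and express each value relative to its unstressed control.
7. Repeat with at least three independent cultures to see how small a difference you can resolve.

If sorbitol lowers the ratio and the inhibitor prevents that, you have good support for kinase-dependent loss of the accessory subunit. If both bands weaken together, look at capture efficiency or loading. If the ratio stays level despite clear activation, accept that there is no substantial ejection under these conditions, because you have no large unbound pool that could be masking it.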